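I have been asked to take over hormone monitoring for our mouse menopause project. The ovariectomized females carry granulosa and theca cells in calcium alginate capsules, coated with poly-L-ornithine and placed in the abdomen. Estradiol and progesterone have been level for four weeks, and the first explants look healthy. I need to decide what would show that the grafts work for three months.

Ordinarily I would trust this plateau and check final histology, but that could miss a late loss. In rats, estradiol can slip from day 40-60 despite steady progesterone, suppressed gonadotropins and healthy explants. Labs disagree for unknown reasons: coated omental capsules can fade, while uncoated subcutaneous beads can last. My mice need their own check, so I will measure estradiol weekly through day 90. If it alone falls, I will suspect the gel, possibly calcification, before luteinization. I will add a matched strontium-gelled group, since limited evidence suggests strontium prevents both deposits and decline.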